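A bare coverslip in a cloudy culture of Porphyromonas gingivalis seems to call for more bacteria. In fact, this oral microbe can attach poorly when seeded densely and form a good biofilm from a sparse start. The reason is unknown, but fewer cells are the first thing to try.

Vessel networks on chips can mislead too. Feeding them more medium from tumour cultures raises their tumour markers, yet much beyond one part in three they stop carrying fluid dependably, probably from excessive stimulation. The common pattern is that a working structure forms best at moderate input, and a high dose says little about a lower one.

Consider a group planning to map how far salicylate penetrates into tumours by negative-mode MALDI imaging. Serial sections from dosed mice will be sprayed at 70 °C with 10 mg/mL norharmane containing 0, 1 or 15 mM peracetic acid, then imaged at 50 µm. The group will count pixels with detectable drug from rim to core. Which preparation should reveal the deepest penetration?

The doses leap from slight to strong in a step where a coating takes shape, leaving room for an unseen maximum. Oxidant takes the place of seeding density or tumour medium, and detectable drug replaces attachment or flow as the measure of success.

The location of that maximum is a particular fact about this spray, known only approximately. Signal improves near 5 mM, hardly moves at 1 mM, and is below the plain control by 10 mM. Crystallization probably contributes, since the best signal accompanies the finest, most regular crystals. The first two maps should therefore look similar, and the third may lose faint pixels. All three could miss drug in the core that a better coating would reveal.

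Before using dosed sections, dry triplicate droplets of 1 mM salicylate on untreated tumour and spray with 0, 2, 3.5, 5 and 7 mM additive. Compare intensities at m/z 137.02 and examine the crystals on the tissue. Make the maps with a concentration that coats evenly and beats the control by more than replicate scatter, choosing the lower in a tie.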